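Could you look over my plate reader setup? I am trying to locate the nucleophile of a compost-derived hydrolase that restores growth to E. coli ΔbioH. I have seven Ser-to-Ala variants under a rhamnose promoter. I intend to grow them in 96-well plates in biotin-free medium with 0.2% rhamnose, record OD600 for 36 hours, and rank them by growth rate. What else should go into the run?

Add wells without rhamnose, and base your ranking on the lowest expression that works. Growth rate levels off once the cells' tiny biotin requirement is met, so an abundant, barely active variant can produce a normal curve.

Wash the inocula to remove carried-over biotin. Use M9 containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. Run every variant, the wild type and the empty vector through a rhamnose series from zero to 0.2%. Include viability wells with biotin and no avidin.

If the wild type grows well at zero and the vector stays flat, those wells decide. Rhamnose promoters are tight, so you may need the first dose that supports good wild-type growth.

At that level, variants matching the wild type probably keep their nucleophile. One that grows only at higher doses may well have lost it. Keep those that never grow without biotin too, since some nucleophile mutants may be completely dead.

Instability can mimic either pattern, so finish by assaying purified candidates beside the wild type across an enzyme dilution series.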